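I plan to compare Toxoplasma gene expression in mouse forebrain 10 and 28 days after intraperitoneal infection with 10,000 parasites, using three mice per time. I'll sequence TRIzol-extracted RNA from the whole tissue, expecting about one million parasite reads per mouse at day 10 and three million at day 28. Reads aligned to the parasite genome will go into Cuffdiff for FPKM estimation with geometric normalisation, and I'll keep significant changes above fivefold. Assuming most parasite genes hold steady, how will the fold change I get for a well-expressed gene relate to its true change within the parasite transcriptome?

The first thing to consider is the threefold difference in parasite reads. It could reflect more parasites at day 28, more RNA per parasite, or deeper sequencing. If you normalised to all reads from the tissue, a rise in parasite burden would make nearly every parasite gene appear induced.

Your analysis uses only the parasite alignments, however. Geometric normalisation compares each gene's count with its geometric mean across samples, then uses the median of those ratios to scale each library. If most genes hold steady, that median captures the shared threefold rise and removes it. It also handles differences in burden between individual mice, and is little affected by a minority of strongly induced bradyzoite genes.

For example, a steady gene might go from 500 reads to 1,500, which becomes a fold change of one after scaling. A gene going from 500 to 15,000 has a raw ratio of 30 and is correctly reported as tenfold up. Parasite burden would distort the scaling only if you included host counts, or if most parasite genes shifted together, which your assumption excludes.

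The lower depth at day 10 mainly costs precision for scarce transcripts. A million reads over roughly 8,000 genes leaves well-expressed genes with hundreds to thousands of counts. At 500 reads, counting error is about 4–5% per sample, which is tiny beside a fivefold change. Variation among the three mice will probably dominate the uncertainty, so genes close to your cutoff may fall on either side.

For a well-expressed gene, your fold change should approximate its true change within the parasite transcriptome, relative to the stable majority of genes. A true tenfold rise should read as about tenfold, with no further correction for parasite numbers.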